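Read hastily, a viability PCR on killed *Halobacterium* suggests that some cells survived. The test needs a dye to enter dead cells and block amplification of their DNA. Brine weakens the dye, and the cells' protein coat probably keeps some of it out.

A tadpole tail stained for RNA can mislead too. Its central rod, the notochord, admits reagents when freshly cut but poorly after healing, so expression seems to fall. Both readouts depend on getting past an outer layer.

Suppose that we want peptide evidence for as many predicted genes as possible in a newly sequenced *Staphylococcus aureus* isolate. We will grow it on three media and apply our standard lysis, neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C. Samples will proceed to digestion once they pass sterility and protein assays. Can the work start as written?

This plan also trusts a chemical to penetrate a covering, and anything left shielded goes unrecorded. TFA corresponds to the dye or stain, and the wall, plausibly but without proof, to the coat or healed tissue. Real genes would be left without support. Unlike tail staining, the treatment cannot simply be intensified, because hot acid hydrolyses proteins.

In this species, TFA can pass both assays and still forfeit about two thirds of the peptides found by bead-beating. Amend the plan as follows.

1. Suspend 2 OD units in 500 µL of buffered 8 M urea, without heating.
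2. Beat with 0.1 mm silica beads for three 45-second cycles at 6.5 m/s, with 90-second rests. Verify inactivation separately.
3. Before substituting TFA, compare both methods in triplicate on this isolate, and require similar peptide identifications at equal loads.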